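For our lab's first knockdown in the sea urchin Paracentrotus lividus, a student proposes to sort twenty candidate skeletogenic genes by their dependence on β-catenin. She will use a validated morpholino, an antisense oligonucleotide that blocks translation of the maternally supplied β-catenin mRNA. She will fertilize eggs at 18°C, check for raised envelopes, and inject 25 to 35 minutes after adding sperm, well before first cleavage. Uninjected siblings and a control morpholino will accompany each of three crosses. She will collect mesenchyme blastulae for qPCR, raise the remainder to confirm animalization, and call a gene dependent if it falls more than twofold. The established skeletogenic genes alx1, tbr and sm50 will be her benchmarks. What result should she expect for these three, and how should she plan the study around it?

The textbook expectation is that alx1, tbr and sm50 all fall sharply. Nuclear β-catenin in the micromeres activates pmar1, which relieves repression of alx1 and tbr, with sm50 following downstream. The question is whether this injection removes β-catenin in time.

A morpholino stops new synthesis but leaves existing protein. Protein stored in the egg might therefore defeat it, although validation argues against a store sufficient for normal vegetal development. Toxicity and variation between females are reasonably covered by the control morpholino and three crosses.

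The injection time is harder to dismiss. Delivery before first cleavage reaches every cell, but sea urchin eggs increase translation of maternal messages within minutes of fertilization. These embryos would have about half an hour, plus diffusion time, to make β-catenin. The micromeres are known to stabilize it early and need it only briefly before their downstream circuit takes over, whereas endoderm needs it for longer. A small early supply could thus specify skeletogenic cells and run out before a gut is specified.

The planned phenotype check could miss this, because gutless embryos can look animalized while retaining skeletogenic cells. All three crosses would agree, and dependent candidates would be called independent. Whether half an hour supplies enough protein is uncertain, but validation under another schedule would not exclude it. Waiting also lets the fertilization envelope harden, making injection difficult, and unfertilized P. lividus eggs are routinely injectable.

With the proposed timing, there is consequently a serious risk that all three benchmarks stay near control levels or miss the twofold cutoff. With translation blocked from the outset, all three will probably fall well beyond it.

The student should inject unfertilized eggs and then fertilize them, treating the control morpholino identically. She should measure the three benchmarks in the first cross and proceed to the twenty candidates only if all fall clearly. Persistent benchmark expression would mean that the knockdown missed the early requirement and cannot classify the candidates, however animalized the siblings appear.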